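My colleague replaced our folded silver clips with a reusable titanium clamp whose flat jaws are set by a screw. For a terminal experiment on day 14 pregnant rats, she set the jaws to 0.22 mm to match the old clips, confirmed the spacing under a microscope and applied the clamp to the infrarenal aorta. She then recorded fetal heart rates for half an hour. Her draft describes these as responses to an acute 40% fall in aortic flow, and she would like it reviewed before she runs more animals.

A rat aorta flattened into a gap of 0.20–0.23 mm is almost closed. With conventional clips, the immediate loss of distal flow is roughly 85% or more, and there is no reason to expect titanium jaws at that spacing to be mild. The microscope confirmed the spacing but says nothing about how much blood passed through it.

The 40% associated with these clips cannot be carried over to acute aortic flow. Perfusion pressure is another quantity, and the smaller tissue flow deficits found days later probably reflect compensation. She should describe the existing recordings as responses to a presumably severe restriction with flow unmeasured, then reset the clamp as follows.

1. Write the target in full as a 35–40% fall in distal aortic volume flow during the first five minutes of clamping.
2. Open the jaws to about 0.43 mm, and keep 0.38 and 0.48 mm spacers available. This starting value comes from older clip calibrations and may not transfer exactly to her clamp.
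3. Fit a transit-time flow probe in pilot dams, below the clamp site and above the iliac bifurcation.
4. Collect ten minutes of baseline and five minutes of clamped flow without changing anesthetic depth, since that can itself alter flow.
5. Work out 100 × (1 − clamped flow / baseline flow) separately for every animal.
6. Loosen the screw if the reduction is too large and tighten it if it is too small. Turn it only slightly each time, because flow is not proportional to spacing.
7. Calibrate again if she changes the jaws or uses rats of a different size.

If the clamp is later used for recovery surgery, she should also follow hindlimb function, fetal survival and blood pressure. Tight settings risk paraplegia and heavy fetal loss, while the wider setting cannot be assumed to produce the usual hypertension.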